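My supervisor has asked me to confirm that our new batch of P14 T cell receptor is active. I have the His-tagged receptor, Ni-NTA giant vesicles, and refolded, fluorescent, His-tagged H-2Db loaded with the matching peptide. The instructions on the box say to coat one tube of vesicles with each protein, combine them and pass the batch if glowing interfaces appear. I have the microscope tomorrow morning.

Interfaces between vesicles bearing refolded, labeled class I MHC can light up through self-binding alone. A dead receptor could therefore pass this test. I need an H-2Db-only chamber at identical loading first. There I will divide each interface's intensity by the summed free-membrane intensities of its two vesicles, after removing background. Anything above 1 exceeds simple overlap and shows what this ligand does unaided. For the mixture, I will stain the receptor vesicles with a lipid dye, keep Db–Db pairs separate and judge activity only from enrichment in Db–receptor pairs.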